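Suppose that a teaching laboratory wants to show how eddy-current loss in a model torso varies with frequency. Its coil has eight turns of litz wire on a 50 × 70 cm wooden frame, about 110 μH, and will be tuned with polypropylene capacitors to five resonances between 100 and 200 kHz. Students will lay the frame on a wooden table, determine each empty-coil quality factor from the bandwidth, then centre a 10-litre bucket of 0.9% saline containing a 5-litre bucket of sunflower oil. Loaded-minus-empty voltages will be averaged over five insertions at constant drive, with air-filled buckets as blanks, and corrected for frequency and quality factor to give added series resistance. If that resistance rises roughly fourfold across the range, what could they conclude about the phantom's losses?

A fourfold rise over a doubling of frequency means resistance grows as frequency squared. Eddy currents behave this way when conductivity is constant and the field penetrates fully, since induced voltage scales with frequency and dissipation with its square. Saline's skin depth here is about a metre, comfortably larger than the bucket.

The surroundings could absorb energy and alter the quality factor, making your correction depend on placement. But wood absorbs very little from the magnetic field, and any steady loss from table fittings or floor reinforcement is already included in the quality factors measured in place. To turn a linear dependence into an apparently quadratic one, the correction would have to be wrong by a factor of two across the range. That is implausible if the frame stays put.

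The saline could also couple capacitively to the winding, which air-filled blanks wouldn't reveal. However, a picofarad or so against roughly 6–23 nF of tuning capacitance barely changes the amplitude at the resonance peak. Dielectric loss through that coupling should be small with the bucket well clear of the wire, and would tend to rise eightfold or more.

The students can reasonably conclude that the phantom's losses scale approximately as frequency squared, as expected for eddy currents in a weak conductor with negligible magnetic shielding. I would roughly expect 2 milliohms at 100 kHz and 8 at 200 kHz. Essentially all of this arises in the saline shell, with the oil acting as an insulating space.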